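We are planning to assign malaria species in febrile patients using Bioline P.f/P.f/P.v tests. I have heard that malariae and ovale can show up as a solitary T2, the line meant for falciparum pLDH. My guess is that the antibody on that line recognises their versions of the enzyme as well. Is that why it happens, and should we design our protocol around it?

Your explanation is the probable one, though it has not been established. The pattern itself does occur with some infections of both species, so yes, plan for it. How often is less clear, particularly for ovale, and laboratories report different results.

Above all, arrange expert microscopy or PCR for all four species whenever T2 appears alone, however intense it is. Falciparum can look the same, so cover it with treatment immediately. Let the identification determine whether to pursue hrp2/3 testing or prevent ovale relapse.

To learn how your lots behave, record the lines from roughly ten PCR-confirmed pure malariae or ovale infections, chosen without reference to earlier rapid tests. Your falciparum and uninfected controls must come out right. A single solitary T2 among the ten means continuing to confirm everyone with that pattern. Seeing none leaves room for up to about 30% to react, so you would still need PCR to find falciparum in a series of your T2-only patients.

Start by trying a "species unresolved" entry in your database, and move each patient out of it as confirmation arrives.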